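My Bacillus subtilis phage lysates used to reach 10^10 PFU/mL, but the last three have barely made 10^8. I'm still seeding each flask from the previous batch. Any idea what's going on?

My best bet is the batch-to-batch seeding itself. Serial passage can enrich poorly yielding variants or defective particles, and it carries contaminants forward. Go back to your last good lysate, plate for single plaques, and grow a master stock from a typical one. Filter it at 0.22 µm, keep it at 4 °C with a backup frozen in glycerol, and seed every batch from that.

If you seed by volume, the dose has also drifted, because the same volume now delivers a hundredth as much phage. The culture may then outgrow the infection and become much less susceptible in stationary phase. Titre the seed and infect at an OD600 of about 0.2 to 0.3, starting with a multiplicity of 0.01 to 0.1. Harvest as soon as it clears, usually within three to five hours, since phage can be lost to debris overnight.

Carryover of resistant cells or lysogens is the next suspect, particularly if you only spin or chloroform your lysates, as Bacillus spores survive chloroform and some escape pelleting. Streak a drop of lysate on plain agar. Any growth means carryover, which filtering will stop.

Finally, the host or medium may have changed. Restreak from the freezer, and check that the broth has its usual divalent cations, typically 5 to 10 mM magnesium and, for some phages, a few mM calcium. Fill flasks no more than a fifth full, because B. subtilis yields poorly when short of oxygen.

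To separate these, first retitre an old good lysate. If that also reads low, suspect the assay or storage. Then run the old and current seeds side by side, both filtered and at the same multiplicity, on fresh host. If only the old one works, the passaged stock is at fault. If both work, it was dose, carryover or your working culture, and if neither does, check the medium and aeration.

Should you need phage meanwhile, flood nearly confluent plates with 5 mL of SM buffer for a few hours and filter.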